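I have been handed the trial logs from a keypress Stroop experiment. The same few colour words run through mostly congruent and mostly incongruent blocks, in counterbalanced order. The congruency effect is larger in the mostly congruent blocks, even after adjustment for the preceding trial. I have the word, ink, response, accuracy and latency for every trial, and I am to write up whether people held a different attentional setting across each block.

These data come from people meeting the same words again and again. Each word can bring back the response made when it last appeared, often several trials ago, which helps if that response is required now. Adjusting for the preceding trial misses those longer lags.

With k colours and congruent proportion p, matches occur with probability p on congruent trials and (1 − p)/(k − 1) on incongruent ones. Changing p therefore changes which trials benefit, and that alone could create my entire interaction.

Before excluding anything, I will find each word's latest occurrence within participant and block. I will code `match` as +0.5 if the response then equals the one required now, and −0.5 otherwise. Next I will drop first appearances and trials with an error on the current trial, previous trial or last occurrence. If block position moderates the interaction, I will analyse first blocks separately.

Then I will fit multilevel `cong * block_type` models with and without `match` on identical trials. Laboratories disagree about how much this explains, so I must check my own estimate and interval. If the interaction vanishes, retrieval suffices. Any remainder could be control or contingency learning.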